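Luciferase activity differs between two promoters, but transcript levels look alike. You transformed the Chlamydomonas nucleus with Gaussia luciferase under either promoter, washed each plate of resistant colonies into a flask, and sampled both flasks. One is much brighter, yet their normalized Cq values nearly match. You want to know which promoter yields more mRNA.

Non-expressers may be diluting the transcript toward background, which hampers RT-qPCR more than luciferase. Anywhere from under 5% to about 80% of colonies express, so assay equal numbers individually, starting with about 160 per promoter. If positives are scarce, retest the best five from each and extract RNA from those. Report the mRNA ratio as applying to top expressers, and give each fraction expressing separately. This diagnosis has limited support and experience varies between labs, so verify that your transcript signal tracks activity and clearly exceeds parental and no-reverse-transcriptase controls.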